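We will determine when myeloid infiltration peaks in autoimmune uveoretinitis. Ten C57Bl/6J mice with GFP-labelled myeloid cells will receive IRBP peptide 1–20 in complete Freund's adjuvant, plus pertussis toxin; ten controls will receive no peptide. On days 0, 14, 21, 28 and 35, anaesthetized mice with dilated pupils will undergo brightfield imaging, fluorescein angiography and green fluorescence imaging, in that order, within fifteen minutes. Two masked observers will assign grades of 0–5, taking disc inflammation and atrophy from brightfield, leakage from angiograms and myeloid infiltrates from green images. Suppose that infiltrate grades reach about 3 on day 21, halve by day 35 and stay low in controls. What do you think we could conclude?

Grading infiltrates from green images assumes that the green light comes from cells. Fluorescein angiography, meanwhile, was developed for eyes with no fluorescent reporter, where lingering dye has no second label to obscure. These mice break that arrangement, because GFP and fluorescein both absorb blue light and emit at closely overlapping green wavelengths. Ordinary fundus filters cannot separate them.

The imaging order makes this decisive. The green images are taken within fifteen minutes of injection, when fluorescein is still circulating and has accumulated wherever the blood-retinal barrier leaks. For this to be harmless, the dye would have to be faint relative to cellular GFP, yet an angiographic dose is likely to be as bright or much brighter. Leakage around inflamed venules and the disc will resemble infiltrates and can also hide real cells. Controls offer no protection, since their intact vessels retain the dye, and masked observers would both see the same misleading signal. A rise at day 21 followed by a decline could therefore arise from changing permeability alone.

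A lesser concern is that live image grades imperfectly represent inflammation within the tissue. They can miss deep or peripheral lesions, and halving an ordinal grade does not mean halving cell numbers. That limits precision, but would be unlikely by itself to erase a broad rise and fall.

The supportable conclusion is that peptide immunization causes retinal disease with a combined dye and GFP signal that is high at day 21 and lower by day 35. Myeloid infiltration may well peak around then, but these grades cannot establish that, and agreement with the angiograms would not be independent confirmation. The green images should be acquired before fluorescein injection at every visit, with the existing intervals being ample for clearance. Retinal whole mounts or flow cytometry at selected times could then confirm the cellular peak.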